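Whenever we find cells through something they display, we risk overlooking those too altered to display it. Brain microglia are normally picked out with the surface protein CD11b. If they develop without the actin regulator Arp2/3, a subset stains only weakly. Nobody knows why, but the usual selection can miss those most changed.

Tumour T cells offer another example. After vaccination against a self antigen, probes for their receptors can detect fewer cells than a test of cytokine production does, probably because the impaired cells bind probes weakly. In each case, a second way of looking finds cells that the first misses.

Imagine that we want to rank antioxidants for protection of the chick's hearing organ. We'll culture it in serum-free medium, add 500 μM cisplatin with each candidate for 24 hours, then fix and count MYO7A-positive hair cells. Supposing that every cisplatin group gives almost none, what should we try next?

Before buying more antioxidants, notice that our only evidence of survival is a label carried by stressed cells. Labels can disappear before their owners do. If MYO7A behaves like CD11b, we could reject every candidate for failing to prevent deaths that never occurred.

Neonatal mouse cochlear explants give us grounds for suspicion. There, this treatment makes MYO7A barely detectable in intact hair cells, probably by inhibiting protein synthesis, and 24 hours without drug restores it almost completely. For the chick, we must check. Restain with phalloidin and a nuclear dye, and count bundles above intact nuclei regardless of MYO7A. Run a one-day washout alongside. If the cells are still there, find a dose that causes structural loss, starting near 100 μM, and rank the antioxidants by structural counts after washout.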